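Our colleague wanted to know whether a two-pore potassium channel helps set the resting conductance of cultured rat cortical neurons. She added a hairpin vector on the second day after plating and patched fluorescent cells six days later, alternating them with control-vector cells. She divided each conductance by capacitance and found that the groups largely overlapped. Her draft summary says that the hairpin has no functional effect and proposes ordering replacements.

The replacements should wait until she knows whether these neurons had settled electrically by day 8. If the targeted current contributes little at that age, even a good hairpin will change little. Alternating with controls corrects for drift, and dividing by capacitance corrects for size, but neither recovers an effect that has not developed.

Mouse cerebellar granule cultures pose this problem for DPP6 knockdown, which is why they are best recorded on days 14–18. The evidence for that timing is thin and does not separate maturation from longer hairpin exposure. For rat cortex and another target, she must find her own window.

She should pilot both groups at about days 10, 14 and 18, continuing later if needed. She is looking for the age at which controls fire repetitively without sodium channel blockers and their resting potential and input resistance stop trending. She should then fix that window, interleave fresh preparations within it, and measure G = ΔI/ΔV with small steps near rest. For now, her summary can say only that no clear difference appeared on day 8.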